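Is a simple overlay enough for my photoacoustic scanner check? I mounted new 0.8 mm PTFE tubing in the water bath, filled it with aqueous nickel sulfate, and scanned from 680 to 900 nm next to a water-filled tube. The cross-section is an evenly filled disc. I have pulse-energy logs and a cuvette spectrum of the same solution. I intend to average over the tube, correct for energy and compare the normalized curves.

Yes, go ahead with the overlay. Narrow tubing becomes a concern when the absorber changes on contact with it. Aqueous indocyanine green, for example, adsorbs to PTFE and apparently aggregates, producing a ring and a spectrum redder than its cuvette curve. Your tube contains nickel sulfate, a stable salt that stays in solution and is used as a standard for that reason. Your filled disc is consistent with this, so the cuvette spectrum is a fair target.

Draw one region around the whole tube and use it at every wavelength. Subtract the mean from an equal region around the water tube, then divide by the pulse energy at that wavelength. Scale this curve and the cuvette absorbance to their respective maxima over your scan range, and plot them together.

Agreement supports the scanner's spectral response wherever nickel gives adequate signal. If they disagree, check the usual causes, including the energy readings, the laser tuning and light absorption along the water path. You have no reason to change tubing.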